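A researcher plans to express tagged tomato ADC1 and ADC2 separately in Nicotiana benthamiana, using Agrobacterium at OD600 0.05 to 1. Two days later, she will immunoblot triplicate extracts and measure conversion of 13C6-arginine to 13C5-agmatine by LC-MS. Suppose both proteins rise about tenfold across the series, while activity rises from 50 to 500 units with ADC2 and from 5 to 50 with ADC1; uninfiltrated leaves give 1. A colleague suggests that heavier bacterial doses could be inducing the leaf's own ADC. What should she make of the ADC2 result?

My first thought is that the colleague's mechanism is reasonable. Agrobacterium provokes defence responses, plant ADC responds to stress, and the leaf's enzyme would make the same labelled agmatine. The infiltration itself wounds and floods the tissue, and any buffer salts or acetosyringone could add to that stress. Uninfiltrated leaves experience none of this, so their value of 1 may understate the background.

But I can size that background from the ADC1 series, which receives the same bacterial doses, buffer and handling. At the highest dose, everything together gives only 50 units. Even if ADC1 were completely inactive, induced leaf enzyme and any bacterial contribution could account for only about 50 of the 500 units seen with ADC2, or 45 of the 450-unit rise. To explain the result, the ADC2 construct would have to provoke about ten times more host activity than its close relative, and bacterial dose alone gives no reason for that.

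I also wonder what else happens to the tag and the label. A tag could impair one isoform more than the other, which would affect a comparison of their intrinsic activities, but it would not create ADC2 activity. Arginase in the extract could divert labelled arginine to ornithine, but that has a different mass from agmatine and would tend to lower the signal. Losing one labelled carbon as carbon dioxide gives exactly the 13C5 product being measured.

I would therefore read the ADC2 result as real, dose-dependent activity of the introduced enzyme, rising in step with its protein. Induced host ADC contributes at most about a tenth. An empty-vector series would help establish how much of the smaller ADC1 signal is real, but the ADC2 conclusion does not depend on it.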